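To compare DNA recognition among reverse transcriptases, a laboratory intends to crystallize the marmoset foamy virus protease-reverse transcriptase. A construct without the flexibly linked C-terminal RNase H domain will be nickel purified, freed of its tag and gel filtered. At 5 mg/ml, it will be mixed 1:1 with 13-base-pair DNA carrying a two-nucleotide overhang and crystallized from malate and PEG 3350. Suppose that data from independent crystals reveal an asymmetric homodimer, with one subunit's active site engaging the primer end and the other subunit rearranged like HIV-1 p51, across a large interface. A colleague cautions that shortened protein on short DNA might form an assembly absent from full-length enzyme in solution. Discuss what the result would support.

Trimming a protein for crystallography assumes that the missing part doesn't govern assembly. Here, RNase H would have to block the interface or prevent the rearrangement. A flexibly tethered domain can probably move aside, and HIV-1 p66 can adopt the p51-like arrangement before its RNase H domain is removed. Short DNA and crystal packing can favour incidental contacts, but they are unlikely to create a large interface, reproduce a relative's distinctive subunit rearrangement and position the primer correctly all at once. That combination is stronger evidence than recurrence across crystals.

The comparison with HIV-1 carries another assumption, which is that the dimer exists before substrate binds. Foamy virus protease-reverse transcriptases are generally monomeric when free, so yours probably assembles on DNA. A monomeric gel filtration peak without DNA would therefore not contradict the structure.

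I would take the result as good evidence that this enzyme can recognize duplex DNA as an asymmetric homodimer, with catalytic and structural subunits analogous to p66 and p51, and I would expect the full-length protein to do likewise. SEC-MALS or mass photometry of full-length enzyme with and without a longer duplex would confirm that directly. The structure doesn't establish where the RNase H domains sit or which assembly binds RNA/DNA hybrids.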